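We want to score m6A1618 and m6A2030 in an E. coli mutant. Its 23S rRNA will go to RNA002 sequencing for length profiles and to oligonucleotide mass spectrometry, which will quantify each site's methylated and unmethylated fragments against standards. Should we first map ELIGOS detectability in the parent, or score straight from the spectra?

Best answer. Scoring two sites of identical chemistry recalls a trap, in which a detector sees only one and the other is wrongly declared lost. ELIGOS normally calls A2030 but misses A1618, for unknown reasons. Reports are mixed, so check wild type whenever you interpret its missing calls.

That mistake requires an inference from basecalling errors, and you aren't making one. An unmethylated site will appear as a measured fragment of its own, and your nanopore reads supply only lengths.

Go straight to the spectra. For each site, divide the amount of methylated fragment by the sum of both forms, and report that fraction.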